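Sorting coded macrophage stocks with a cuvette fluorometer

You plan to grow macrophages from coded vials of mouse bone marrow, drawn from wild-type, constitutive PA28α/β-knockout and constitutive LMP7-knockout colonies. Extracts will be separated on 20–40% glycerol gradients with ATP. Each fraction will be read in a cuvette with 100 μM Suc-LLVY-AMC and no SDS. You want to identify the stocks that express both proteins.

Blot every stock for PA28 and LMP7 before assigning it. On these gradients, cleavage barely changes without PA28, even though PA28 strongly stimulates purified 20S cores. A knockout can therefore pass as wild type, whichever fluorometer you use.

Loss of LMP7 lowers cleavage under these conditions while core abundance stays similar. However, results differ between labs, and other knockout preparations give similar or much higher activity than wild type. A normal trace confirms neither protein.

To learn what your setup can distinguish, grow known wild-type cells and both knockouts beside the coded stocks, and confirm them by blot. Load equal protein on the gradients, compare cleavage, and repeat with independent cultures. If you also need to know whether PA28 is docked, probe a native gel for PA28β that migrates with the core subunit α4, because lysate blots show only abundance.

Judge each protein separately. Where its knockout overlaps wild type, assign stocks by blot alone. Where it reads reproducibly higher or lower, screen by fluorescence and confirm by blot.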